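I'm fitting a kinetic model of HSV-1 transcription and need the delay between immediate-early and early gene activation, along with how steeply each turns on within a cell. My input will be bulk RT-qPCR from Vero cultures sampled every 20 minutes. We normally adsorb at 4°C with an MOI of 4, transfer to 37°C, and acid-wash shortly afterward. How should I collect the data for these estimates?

Narrow the spread of starting times first, or your model will mistake staggered cells for slow activation. Your acid wash restricts entry, whereas much of the stagger seems to develop after nuclear delivery.

Above all, replace 37°C with 39°C. Raise the MOI to about 20 as well, which draws median onset toward the earliest onset despite adding few infected cells. Adsorb for 60 minutes at 4°C, rocking every 15, give one cold PBS wash, and bring the cultures promptly to 39°C. Count time from then, keep them at that temperature, and collect matched heated mocks to check your reference genes.

Some spread will remain, so measure it for your model. Image a few hundred nuclei per well every ten minutes, fit a quadratic to each early reporter trace, and take its intersection with baseline as onset. Compare both temperatures using a native viral promoter, because the evidence mostly involves the heat-responsive CMV promoter.

Your estimates will describe infection at 39°C. If you need 37°C rates, stay there and accept greater uncertainty.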